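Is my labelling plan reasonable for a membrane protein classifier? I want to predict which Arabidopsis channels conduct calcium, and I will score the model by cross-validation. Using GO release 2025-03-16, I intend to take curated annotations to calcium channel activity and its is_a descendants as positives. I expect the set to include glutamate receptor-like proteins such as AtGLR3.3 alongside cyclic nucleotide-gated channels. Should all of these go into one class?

Yes, those known to conduct calcium belong together.

There is a situation in which AtGLR3.3 gets a false label in this release. A faulty is_a link places glutamate-gated ion channels (GO:0004970) under amino acid transmembrane transporter activity (GO:0015171). Someone collecting amino acid transporters picks up the channel even with curated annotations, and needs to prune that branch, because glutamate opens the pore without being the substance transported.

Your class is defined by the ion conducted. AtGLR3.3 conducts calcium, so it fits whatever opens it. The faulty link leads to a class you aren't building, and removing glutamate-gated channels would throw away valid positives.

You can follow the ordinary procedure:

1. Collect calcium channel activity and its is_a descendants. As with any class, read the definitions of the terms that supply proteins, so you know they describe calcium passing through a channel.
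2. Apply your curated-evidence filter and match the annotations to those terms. Count each protein once, even when several terms support it.
3. Keep the glutamate-gated channels that have support for calcium conduction, just as you keep cyclic nucleotide-gated channels with that support. Family resemblance alone shouldn't add a protein to the positives.
4. Tabulate families and domains as a routine last look. Several distinct families are to be expected, because unrelated proteins can conduct the same ion. If a member surprises you, read its annotations, since an uncommon domain doesn't make its label wrong.
5. Record the ontology release and evidence codes, then set up your folds and train.

Normal propagation is the right method when the contributing terms and their proteins fit the class definition, and the proteins you describe fit yours. Go ahead with your plan, and leave AtGLR3.3 among the calcium channels.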